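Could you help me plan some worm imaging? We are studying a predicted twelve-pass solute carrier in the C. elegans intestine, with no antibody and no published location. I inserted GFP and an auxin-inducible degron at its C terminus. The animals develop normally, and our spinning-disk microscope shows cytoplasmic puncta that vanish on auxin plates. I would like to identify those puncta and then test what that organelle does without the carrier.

Start by making a sister strain with only 3HA at that terminus. Your bulky cassette could hold most of the carrier in secretory compartments, even in healthy worms. Fix both strains untreated, co-stain endoplasmic reticulum, Golgi and candidate destinations, and compare each compartment's share of the background-subtracted signal. Take the provisional location from 3HA, checking any disagreement with another tag position. Evidence for such misrouting comes from one parasite protein, so your strains may agree. Even if they differ, keep yours for depletion, provided a degron-free copy rescues and RNA interference reproduces the phenotype.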